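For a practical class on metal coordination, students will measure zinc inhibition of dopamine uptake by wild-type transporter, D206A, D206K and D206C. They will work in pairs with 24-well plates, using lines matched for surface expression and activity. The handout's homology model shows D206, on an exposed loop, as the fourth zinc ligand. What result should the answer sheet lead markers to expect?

Comments: Poor trafficking often spoils mutant comparisons, but matching the lines removes that worry.

The exercise treats removing a group and introducing one as equivalent tests of a prediction. Removal asks whether the original is needed, whereas an introduced charge or metal-binding group can have an influence that the original never had.

Alanine may therefore look like wild type while the others shift. At this particular position, lysine and cysteine can raise the IC50 severalfold, and cysteine can also deepen inhibition, for reasons not established. Students would count two votes against one and accept a contact that is probably wrong. Those shifts cannot outvote the alanine, even though its silence doesn't strictly exclude coordination.

1. Pilot the lines, because results are mixed across laboratories.
2. Add D191A as a rival candidate, and a mutant lacking an essential ligand to show background inhibition.
3. Titrate from submicromolar to millimolar zinc, recording both high-affinity IC50 and the fraction inhibited.
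4. Have students measure both aspartates' distances to zinc in the cryo-EM structure.
5. If D206A is silent, give credit for "unnecessary for inhibition, and the predicted contact is in doubt".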